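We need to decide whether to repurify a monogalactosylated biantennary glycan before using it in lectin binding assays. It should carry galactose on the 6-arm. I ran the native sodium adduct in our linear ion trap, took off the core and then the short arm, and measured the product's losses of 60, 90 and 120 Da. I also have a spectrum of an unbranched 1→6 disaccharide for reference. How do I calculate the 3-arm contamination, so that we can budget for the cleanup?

The usual calculation subtracts the 1→6 reference and credits the leftover 90 Da loss to 1→3, but your disaccharide is the wrong reference for this route. An unbranched 1→6 residue gives the three losses at about 5:3.5:1, whereas a branching mannose that has just lost its 3-arm gives about 4:6:1. Subtraction would assign roughly 30% of the cross-ring signal to a contaminant even in pure material.

Compare your spectrum with 4 : 6±1 : 1±0.5 instead. Then start from the intact glycan and remove the short arm first and the core last. The intended isomer should move to 5 : 3.5±1 : 1±0.5.

If both routes fit, these spectra give you no reason to repurify. A 90 Da loss at least five times each of the others indicates the 3-arm isomer, while one above the route's range but short of fivefold suggests a mixture.

Support for these ranges is limited, so check them with an authentic standard. They cannot exclude a minor isomer, so add a chromatographic purity check if traces would affect binding.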